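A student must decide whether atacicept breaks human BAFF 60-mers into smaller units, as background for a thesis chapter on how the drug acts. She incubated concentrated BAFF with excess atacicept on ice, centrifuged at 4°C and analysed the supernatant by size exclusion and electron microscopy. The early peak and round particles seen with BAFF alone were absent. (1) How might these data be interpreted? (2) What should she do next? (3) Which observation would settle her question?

Answer 1. Most people would first search later fractions for BAFF trimers, assuming disassembly. However, nearly all the complex can precipitate on ice, so her spin probably removed it.

Answer 2. She should keep the cold pellet, redissolve it in room-temperature buffer and repeat size exclusion entirely at room temperature. She should not call the precipitate irreversibly crosslinked without trying to warm it.

Answer 3. An early peak containing both proteins, with separate particles about 340 Å wide versus 220 Å for bare BAFF, would show that the 60-mers survive, coated.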